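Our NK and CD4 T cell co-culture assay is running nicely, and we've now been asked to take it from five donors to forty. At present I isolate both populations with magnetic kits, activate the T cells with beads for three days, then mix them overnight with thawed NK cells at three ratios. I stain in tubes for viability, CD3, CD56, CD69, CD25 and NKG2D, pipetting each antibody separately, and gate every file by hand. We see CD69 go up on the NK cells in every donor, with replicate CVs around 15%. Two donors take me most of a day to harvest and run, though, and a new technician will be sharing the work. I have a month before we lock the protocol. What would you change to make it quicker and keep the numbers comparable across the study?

Move culture and staining into 96-well round-bottom plates, with one antibody master mix, a multichannel pipette and a plate loader if available. Stain in 50 µL for 20 minutes and wash twice with 200 µL. Four to six donors per run should be realistic.

Freeze purified cells ahead, and consider banking activated T cells if they perform like fresh ones. Drop a ratio if your existing data show it adds little.

For comparability, include a frozen reference donor in every run, reserve single reagent lots, and set the cytometer to bead targets. Use one gating template with a quick visual review.

NK cells can acquire CD3 from activated T cells, so a CD3-negative gate may miss responders. Check the overnight loss by CFSE-labelling NK cells before mixing, leaving FITC free. If excluding CD3-positive cells shifts your readouts, gate on live, CFSE-positive singlets instead.

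Spend two weeks comparing plates with tubes and both gates on three donors, one running split samples with the technician, and the last setting acceptance limits, such as replicate CVs below 20%.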